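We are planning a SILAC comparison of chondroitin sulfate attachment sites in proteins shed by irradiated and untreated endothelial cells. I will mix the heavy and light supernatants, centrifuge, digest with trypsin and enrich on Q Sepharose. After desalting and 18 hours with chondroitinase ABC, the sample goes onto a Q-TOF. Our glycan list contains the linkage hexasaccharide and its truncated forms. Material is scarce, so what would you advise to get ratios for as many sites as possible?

Digest the desalted eluate with benzonase before it meets chondroitinase. Allow two hours at 37 °C in 50 mM Tris-HCl at pH 8.0, supplemented with 2 mM MgCl2 and 1 mM CaCl2. Follow with heat inactivation and ultrafiltration to clear the fragments.

Centrifugation leaves dissolved DNA and RNA behind, and Q Sepharose enriches both. They can slow the lyase so that even 18 hours leaves mostly octasaccharides. Mixing the labels exposes both channels to the same inhibition, but it cannot rescue a pair that the software never identifies.

Next, extend your glycan list to 993.2809 + 379.1115n + 79.9568s Da, for n of zero to four additional disaccharides and s sulfates, with optional sialic acid at 291.0954 Da. This matters especially for anything already digested without nuclease.

How far the remnants shift in tryptic endothelial samples is not established. Use spare unlabeled medium to test the workflow with and without benzonase, totaling each remnant length across charges, adducts and sulfate losses. Commit the labeled material once the hexasaccharide is clearly the major form.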